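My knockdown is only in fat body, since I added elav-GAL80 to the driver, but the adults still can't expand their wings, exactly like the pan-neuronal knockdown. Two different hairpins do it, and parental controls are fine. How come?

The knockdown probably isn't confined to fat body. Wing expansion depends on a few bursicon neurons, and elav-GAL80 may not fully suppress your driver in them. Two hairpins argue against off-targets, but both would share that leak.

Cross the driver with elav-GAL80 to UAS-GFP and stain pharate adult nervous systems for GFP and bursicon, checking larvae too because RNAi can outlast expression. Alongside, run a hairpin with Burs-GAL4 or CCAP-GAL4 and with an independent fat body driver, such as Lpp-GAL4 or r4-GAL4. GFP in those neurons, failure with the neuronal driver and normal wings with the second fat body driver would make a strong case. The fix is to add nSyb-GAL80 or a second elav-GAL80 copy, or switch drivers. Check that your GAL80 hasn't been lost from the stock, too.

Next most likely is another tissue that elav-GAL80 doesn't protect, particularly wing epidermis or hemocytes. Look for GFP there, and test with nub-GAL4 and Hml-GAL4. Watching newly eclosed flies helps: no air swallowing or abdominal contraction, with delayed tanning, points to bursicon release, while normal effort and tanning point to the wing.

If independent fat body drivers reproduce the defect with a clean nervous system, the gene may really be needed in both tissues. Confirm that with an RNAi-resistant rescue restricted to fat body.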